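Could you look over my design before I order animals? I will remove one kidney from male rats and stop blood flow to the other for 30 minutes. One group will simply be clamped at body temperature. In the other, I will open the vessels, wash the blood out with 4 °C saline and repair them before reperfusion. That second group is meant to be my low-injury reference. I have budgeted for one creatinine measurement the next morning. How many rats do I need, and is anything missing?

Change your reference group first. Thirty warm minutes is a mild insult, with recovery underway by day 3. Cold saline can raise the creatinine peak and leave necrosis through day 5. Cooling helps only with a suitable fluid.

1. For your least damaging flush, use histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C, without assuming it beats no flush.
2. Run saline and HTK at both 4 and 15 °C. Expect similar harm from both saline groups.
3. Include shams, clamping alone, and vessel incision and repair without flushing. Match all ischemia times.
4. Measure creatinine and urea at baseline and on days 1, 3 and 5. Score necrosis on those postoperative days, expecting the clearest separation on days 3–5.
5. Pilot saline against clamping to estimate the day 1 creatinine difference, d, and standard deviation, s. Use 16(s/d)² + 1 rats per group, plus losses and earlier tissue collections, for 80% power at two-sided α = 0.05.

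The evidence comes from small groups of male rats, and results elsewhere are mixed, so check the direction in your pilot.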